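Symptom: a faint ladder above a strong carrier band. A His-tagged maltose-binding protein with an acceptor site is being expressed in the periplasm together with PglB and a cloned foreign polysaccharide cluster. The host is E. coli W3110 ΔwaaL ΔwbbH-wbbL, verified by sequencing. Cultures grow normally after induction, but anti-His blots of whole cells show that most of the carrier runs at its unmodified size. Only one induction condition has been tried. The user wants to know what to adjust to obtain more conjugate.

Work on glycan supply and expression balance in the present strain.

Poor conversion sometimes comes from the host itself. K-12 strains lacking only waaL retain native O-antigen genes that can suppress glycosylation even though no native O-antigen is made, and removing wbbH through wbbL can help. This strain already lacks that block, so ordinary troubleshooting applies.

1. Establish a baseline. On an unsaturated anti-His blot, measure the background-corrected signal of the whole ladder, G, and of the unmodified band, U. The glycosylated fraction is G/(G+U).

2. Verify the ladder. It should react with glycan-specific serum and disappear in a control without PglB. Otherwise you may be optimising an unrelated signal.

3. Confirm that the polysaccharide is made. Put the cluster into a ligase-positive host and immunostain for the glycan. If staining is weak, check the plasmid and the genes needed for initiation and precursor supply, including wecA where the pathway uses it. Strong staining demonstrates synthesis but does not guarantee transfer to protein.

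4. Check PglB expression, for example by blotting a membrane fraction if the enzyme is tagged. Weak expression can leave nearly all the carrier unmodified, so correct this before making finer adjustments.

5. Adjust the balance of enzyme and carrier. For IPTG-controlled constructs, a reasonable reference condition is 1 mM IPTG at an OD600 of 0.6-0.8, followed by 10-12 hours at 30 °C. Change one setting at a time, and keep sample preparation the same so that the fractions are comparable.

6. Purify conjugate from the most promising conditions and measure its sugar per litre of culture. The fraction can improve merely because less carrier is made, with no gain in product.

Adopt the condition that reproducibly gives the most conjugate, and use its pilot yield to size the purification.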